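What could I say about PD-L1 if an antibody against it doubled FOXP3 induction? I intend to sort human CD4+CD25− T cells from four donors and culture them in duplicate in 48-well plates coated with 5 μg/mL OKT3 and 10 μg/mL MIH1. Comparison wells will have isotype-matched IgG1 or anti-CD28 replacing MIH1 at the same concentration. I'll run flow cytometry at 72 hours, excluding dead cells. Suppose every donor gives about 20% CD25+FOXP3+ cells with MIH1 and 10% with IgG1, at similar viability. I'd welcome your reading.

Picture one of your cells settling onto the plastic. It meets OKT3, begins activating, and over the following hours raises its PD-L1, which immobilised MIH1 can then bind and cluster.

Might it see less OKT3 because MIH1 competed for the surface? Weaker receptor stimulation can favour FOXP3, but your control contains the same amount of IgG1 and should compete similarly. MIH1 would have to coat very differently to explain a doubling, which is unlikely.

MIH1 also blocks PD-1 binding, so the cell could be receiving a signal through PD-L1, losing one from its neighbours, or both. With the antibody fixed underneath it, engagement seems likelier than effective blockade, although this experiment doesn't separate them.

At 72 hours, the cell is still being stimulated, and conventional human T cells can transiently express both CD25 and FOXP3 in that state. That limits what you can call it, and your anti-CD28 wells will help show what ordinary costimulation produces.

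You could say that engaging PD-L1 with immobilised MIH1 during CD3 stimulation doubled the frequency of CD25+FOXP3+ cells in all four donors, consistent with PD-L1 promoting FOXP3 induction. Calling them regulatory T cells would require FOXP3 to persist after rest, along with demonstrated suppression.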